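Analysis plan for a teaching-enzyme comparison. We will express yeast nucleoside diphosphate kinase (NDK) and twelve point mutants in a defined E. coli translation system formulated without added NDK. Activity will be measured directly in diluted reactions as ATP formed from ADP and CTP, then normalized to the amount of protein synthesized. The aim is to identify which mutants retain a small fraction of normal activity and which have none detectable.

Sample preparation. Trigger factor will be excluded from all reactions. Preparations of this chaperone can contain high NDK-like activity that stringent repurification does not lower, which could hide weak mutants or make inactive ones appear functional. The evidence concerns one laboratory's preparation, so ours will be treated as a possible carrier. Withholding purified NDK alone does not secure a clean baseline.

The remaining proteins will undergo two consecutive affinity purifications in stringent buffer. Ribosomes will be washed twice in buffer with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, then returned to low salt.

Calculation. For each sample, we will subtract ATP formed without CTP from ATP formed with it, because adenylate kinase needs only ADP. Since cleanup leaves some activity, we will also subtract the corresponding difference for a reaction without mRNA before normalizing.

Interpretation. Proteins that require trigger factor to fold are untested in this system, so mutants will be compared with the wild type expressed in the same mix. A mutant will be classed as retaining activity when its corrected signal clearly exceeds the scatter of the no-mRNA replicates.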